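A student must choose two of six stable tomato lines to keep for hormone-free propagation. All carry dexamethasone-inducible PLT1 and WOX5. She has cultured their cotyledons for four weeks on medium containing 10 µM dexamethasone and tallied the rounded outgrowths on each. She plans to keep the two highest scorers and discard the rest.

**1. What would her quick ranking get wrong?**

It rewards globular structures that arrest under this treatment, so it could discard her best plant producers.

**2. How should she induce instead?**

She should equilibrate alginate beads in medium with 10 µM dexamethasone and place them atop fresh cotyledons on hormone-free, inducer-free plates. Fewer embryos form, but they can mature. Cotyledonary embryos then grow on without inducer.

**3. What should decide her choice?**

She should compare rooted plants per explant, with solvent-only beads as controls, because conversion rates are not established.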